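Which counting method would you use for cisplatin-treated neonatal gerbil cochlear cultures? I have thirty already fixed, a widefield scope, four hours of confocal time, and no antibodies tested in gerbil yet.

I'd stain with fluorescent phalloidin and DAPI, count manually on the widefield, and save the confocal for ambiguous regions. Phalloidin binds actin across species, so there's no antibody to validate. This assumes formaldehyde fixation, as methanol largely ruins phalloidin staining.

Try one control and one heavily treated culture first:

- Permeabilize in 0.2 to 0.3% Triton X-100 for 20 to 30 minutes, then stain for an hour with phalloidin at the supplier's dilution, often around 1:200, and 1 µg/ml DAPI.
- Wash three times and mount in antifade with bundles facing a No. 1.5 coverslip, using a thin spacer to avoid crushing them.
- Take a low-power overview, then short 40x stacks at about 1 µm steps through the apical surface. Sample 200 µm at preset positions, such as 25, 50 and 75% of the length, avoiding cut ends.
- Count coded images in Fiji, scoring inner and outer hair cells separately per 100 µm against position-matched controls.

Count intact cuticular plates, and record bundle damage separately, because cisplatin can wreck bundles on surviving cells. Supporting cell scars help confirm real loss. Take particular care at the apex, where neonatal bundles are immature and harder to recognize. Average fields within each culture, and account for ears from the same pup.

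In neonatal mouse explants, cisplatin can also leave a bundle and plate with no cell beneath, modestly inflating survival. Gerbil may differ, so check your pilot pair on the confocal, plane by plane, for a body and nucleus under each plate. Report surface counts as plates or bundles remaining.

Four confocal hours gives only eight minutes per culture before setup, so I'd spend about two and a half hours checking six to eight cultures across the damage range, using the same fields as on the widefield and imaging down through the nuclei. Keep the rest for difficult regions and figures. If the counts disagree substantially, prioritize one matched mid-basal confocal stack from every culture.

If plates often lack bodies, small differences matter, or the epithelium is too disorganized to score or was methanol fixed, try rabbit polyclonal anti-myosin 7a on spare gerbil tissue with a secondary-only control. The protein is well conserved, so it's a good bet. Keep the other cultures in PBS with azide at 4 °C until your pilot looks right.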